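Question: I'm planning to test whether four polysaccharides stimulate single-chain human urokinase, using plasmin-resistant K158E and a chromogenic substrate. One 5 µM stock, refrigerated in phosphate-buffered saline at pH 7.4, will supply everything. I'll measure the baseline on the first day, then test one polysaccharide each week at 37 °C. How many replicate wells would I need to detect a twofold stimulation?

Best answer: Look first at how old the protein will be in each comparison. Mixtures can keep reacting on the shelf, so late samples contain less starting material and more product than early ones. Culture medium containing keto isoleucine, for instance, can lose riboflavin with no cells in it, apparently through faster chemical decay, and the loss gets mistaken for uptake.

Your stock could likewise do by itself what you attribute to the treatment. Its product is active two-chain urokinase, and your baseline comes from the youngest protein, so the last polysaccharide could look stimulatory even if inert. More wells would only make that error more precise.

Although K158E resists plasmin, it can still be cleaved after residue 158, apparently by urokinase itself. The evidence is thin, but allow for about a threefold gain over a month at 4 °C, which exceeds the effect you want.

Put the stock in 10 mM benzamidine as soon as it is purified. Each assay day, exchange one aliquot into inhibitor-free buffer by size exclusion, since residual benzamidine lowers rates, and use it immediately. Run all four polysaccharides and an untreated control together, watching that control for drift between days. Then choose your replicate number from the scatter in a pilot handled this way.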